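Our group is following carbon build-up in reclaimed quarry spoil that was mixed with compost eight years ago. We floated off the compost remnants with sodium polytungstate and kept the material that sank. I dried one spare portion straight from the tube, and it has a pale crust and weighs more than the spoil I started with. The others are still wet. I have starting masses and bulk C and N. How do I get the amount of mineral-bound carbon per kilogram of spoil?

Best answer: Numbers like yours arise because a pellet traps dense solution, which leaves its salt behind on drying. That raises the mass and lowers the carbon concentration by the same factor, so their product is unaffected.

Treat the rest as you treated the spare. Draw off the liquid, dry to constant mass near 50 °C, weigh, and grind crust and spoil together. Fumigate weighed subsamples with acid if carbonates are present. Then use:

Mineral-bound C (g/kg spoil) = C in the salty powder (g/kg) × mass of salty powder / initial dry spoil mass.

Rinsing the crust away would create a real error. Sodium-loaded material sheds organic matter as the solution becomes dilute, and in soil three rinses take something like a tenth of all the carbon. The size is uncertain for spoil, but you could measure carbon in the washings from an extra portion.

Do run the unused polytungstate through the analyser to confirm negligible C and N. Ordinary grades can carry enough nitrogen to push your summed fractions above the bulk value.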